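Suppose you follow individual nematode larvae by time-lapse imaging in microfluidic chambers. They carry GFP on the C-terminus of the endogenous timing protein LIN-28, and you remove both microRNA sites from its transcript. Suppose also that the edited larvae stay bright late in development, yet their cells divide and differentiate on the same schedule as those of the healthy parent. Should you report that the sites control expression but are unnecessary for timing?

**Diagnosis.** These movies cannot show that the sites are unnecessary. In C. elegans, this fusion masks the retarded development that the deletion produces in untagged animals. Neither a healthy parent nor a normal western blot excludes the problem.

**Cause.** The tagged strain has slightly less net LIN-28 activity, visible as an increase in its direct target let-7. The favoured account is that GFP makes each molecule less effective, with a shortage of protein in particular cells or stages as the runner-up.

**Fix.** Recreate the exact deletion without the tag, and film that line beside its own parent under the same chamber conditions, scoring timing by transmitted light. Keep the fluorescent movies for expression, comparing mutant with parent in matching cells and stages. Verify by RT-qPCR that the transcript responds similarly in both backgrounds, and measure let-7 in the two parents. Do not substitute a severe mutant as a positive control, because very strong overexpression affects tagged and untagged animals equally.

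**Decision.** Report the increased fusion expression, and hold the timing claim until you have scored the untagged animals.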